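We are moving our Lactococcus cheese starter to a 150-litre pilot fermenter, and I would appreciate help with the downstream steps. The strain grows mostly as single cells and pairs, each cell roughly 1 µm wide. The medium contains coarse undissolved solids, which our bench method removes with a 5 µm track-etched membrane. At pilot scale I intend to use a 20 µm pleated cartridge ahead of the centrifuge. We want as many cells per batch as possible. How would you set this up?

I would fit a 35 µm pleated polypropylene cartridge instead. Cultured Synechococcus, which is about as small as your cells, loses a third to a half of its numbers across 20 µm cartridges, pleated or spun-bonded. It comes through a 35 µm pleated cartridge or your type of membrane almost completely. My own view is that the cells get caught deep in the fibrous layer, and I would not bet a batch on Lactococcus being spared.

Your organism and broth may respond in their own way to either grade, so qualify the cartridge first.

1. Count a well-mixed feed by flow cytometry and multiply by its volume.
2. Run a full batch volume through the cartridge and centrifuge at production flow.
3. Resuspend the harvest, count it, and divide total cells recovered by total cells fed.
4. Do this two or three times, putting a portion of each feed through your membrane method as the reference.

If the cartridge falls clearly short, see whether a coarser grade helps, or another product, and count again. Release the line for starter production when its recovery is about equal to the membrane's.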